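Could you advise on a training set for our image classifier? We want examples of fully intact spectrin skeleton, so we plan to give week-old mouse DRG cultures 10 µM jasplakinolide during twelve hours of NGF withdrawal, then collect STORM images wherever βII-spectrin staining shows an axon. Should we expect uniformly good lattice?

You would be finding your specimens by the very thing your treatment might remove. Whatever loses its label then escapes inspection, and the remainder looks reassuring. Brain microglia lacking the actin regulator Arp2/3 pose this problem: for unknown reasons, some of the most altered lose much of the surface marker used to collect them.

Your images would probably look good, but you would wrongly label the whole axon intact. This dose preserves periodicity in most regions while emptying some stretches of spectrin, by an unknown mechanism. Withdrawal alone disorders spectrin without reducing coverage.

Choose axons by βIII-tubulin, and stay distal, since limited evidence suggests weak proximal periodicity even in health. Label each for both periodicity and the fraction of its length carrying spectrin. Take your intact examples from untreated, NGF-fed cultures.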